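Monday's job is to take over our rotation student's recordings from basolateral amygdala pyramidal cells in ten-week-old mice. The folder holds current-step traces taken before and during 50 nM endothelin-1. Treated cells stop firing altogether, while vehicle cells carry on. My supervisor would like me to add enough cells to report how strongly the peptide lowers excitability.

Adding cells at 50 nM would only repeat an uninterpretable result. Endothelin-1 contracts vessels even in slices, and by 1 nM that can unsettle the patch and abolish spiking. I cannot attribute these silent traces to neuronal receptors. The healthy vehicle cells are no comfort, since their vessels had no reason to contract.

I need to restart 250 times lower, at 200 pM. That means 100 µL of a 100 nM dilution in 50 mL of bath solution. On a fresh slice, I will photograph a large vessel beside the cell before and during wash-in. Its width must hold, the tissue must stay put, and series resistance must remain within 15% of baseline for half an hour. Otherwise I drop to 100 or 50 pM. Support for the exact cutoff is thin, so I cannot skip this check.

Then I will run 500 ms steps from 0 to 500 pA, interleaving vehicle recordings of equal length. I expect fewer spikes and a higher threshold current, in cells that can still fire.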